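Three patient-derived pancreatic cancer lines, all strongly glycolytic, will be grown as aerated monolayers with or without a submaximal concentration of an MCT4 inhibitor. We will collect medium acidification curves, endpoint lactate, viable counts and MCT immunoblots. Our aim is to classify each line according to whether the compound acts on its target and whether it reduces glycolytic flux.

Classification will rest on two separate endpoints, transport and sustained output. Glycolytic pancreatic cultures can lose most of their permeability acutely yet release almost the usual amount of lactic acid overnight. Internal lactate build-up is one possible reason, and recovery of permeability is another. Because outcomes are not consistent across labs, each line will be tested individually.

Transport comes first, as immunoblots do not measure it. Load cells with a pH indicator, equilibrate them for five minutes with 30 mM lactate, and remove the lactate in 25 milliseconds, maintaining the inhibitor throughout. A sluggish switch gives falsely low values. Obtain efflux by multiplying the initial pH slope by intrinsic buffering capacity. Divide it by internal proton concentration and by internal lactate, taken as 30 mM × 10^(intracellular pH − loading pH), to obtain permeability. Do this on first exposure and again at the end, when a different isoform may have been upregulated.

For output, follow dense cultures for 16 hours in medium buffered solely by HEPES and MES, each at 2 mM. Multiply every pH decrement by the medium's buffering capacity, add the products, and confirm the total against lactate. Use the full trajectories, since both arms slow as acid collects.

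Next, measure resting intracellular pH in every condition. A drop of a tenth of a unit from 7.2 removes roughly 20% of flux in pancreatic lines and could be mistaken for an export limit. Where cells acidify, raise their pH using low-chloride medium, holding external pH steady, and see whether output responds. Avoid acidic medium for this test, because it inhibits the transporters too.

For lines with persistently reduced output, also examine viable counts and the effect of pH-matched L-lactate. Classify them as consistent with export limitation only when flux and permeability fall proportionally at unchanged intracellular pH. Classify lines with lasting low permeability and normal output as on-target, with glycolysis intact.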